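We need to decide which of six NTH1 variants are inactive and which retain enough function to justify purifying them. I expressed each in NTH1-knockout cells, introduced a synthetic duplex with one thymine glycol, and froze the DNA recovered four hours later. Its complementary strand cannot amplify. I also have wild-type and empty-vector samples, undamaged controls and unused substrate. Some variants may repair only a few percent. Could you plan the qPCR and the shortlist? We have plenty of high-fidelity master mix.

A quick run could make dead variants look partly active and bury the weak ones in background. Polymerases get past thymine glycol often enough that conventional primers report several percent repair where none occurred.

First, order a primer that lies across the lesion, with an A facing it and the 3′ end one base farther on. Set aside the high-fidelity mix and use non-proofreading Taq. That combination should separate damaged from repaired DNA by five or six cycles, whereas proofreading leaves roughly one. The optimum may depend on your sequence, so compare ends at −1 through +2 on pure damaged and undamaged substrate.

Second, add ten touchdown cycles from 64 to 60 °C before thirty at 60 °C. Check that known mixtures distinguish a few percent undamaged DNA from none. If they don't, try one locked nucleic acid at the 3′ base.

Third, calculate f = 2^(−ΔΔCt) against a lesion-free amplicon on the same molecule and your undamaged controls, after confirming near-perfect doubling. Correct it to (f − b)/(1 − b), taking b from unused damaged substrate.

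Shortlist variants that reproducibly exceed passage-matched empty vector. Describe the rest as below detection, since they may retain slight activity.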